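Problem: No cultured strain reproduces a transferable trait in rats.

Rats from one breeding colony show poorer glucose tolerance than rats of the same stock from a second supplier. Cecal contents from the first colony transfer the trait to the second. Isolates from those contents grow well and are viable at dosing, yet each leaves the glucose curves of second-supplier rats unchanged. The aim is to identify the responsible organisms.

The usual response is to raise the dose or move to germ-free rats, but neither supplies partner species that an isolate may need. Whole contents carry those partners with them, so a successful transfer never established that the recipients could respond to one strain. Change the recipient to an affected-colony rat whose trait has been removed with an antibiotic, where partners may persist.

1. Select the drug in a pilot. It should normalize glucose tolerance and deplete the candidates while leaving part of the community. Verify this by sequencing, as a drug that eliminates partners can mask a driver. Two weeks of vancomycin at 0.25 g/L in drinking water is a mouse starting point.

2. Verify that tolerance remains normal after withdrawal for the length of the assay.

3. End treatment and dose each group with one isolate on eight consecutive days. The daily mouse recipe is 10 mL of 48-hour anaerobic culture, pelleted and resuspended in 1 mL of saline, at 200 µL per animal by gavage. Pilot the amount for rats.

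4. Run affected-colony controls in parallel. Give saline to untreated rats and to antibiotic-only rats. Give further treated rats an unrelated commensal or the pooled isolates.

5. Measure the area under the glucose curve and compute (isolate − antibiotic-only) / (untreated − antibiotic-only). Values near one indicate full restoration. Look also for fecal profiles shifting toward the untreated state.

6. Retest positives in second-supplier and, if available, germ-free rats. A strain that fails there remains a hit, probably one that depends on context.

This procedure rests on limited mouse evidence, and the original negatives could also reflect poor engraftment, so check stored feces for the dosed strains. If every antibiotic allows the trait to return, test pools and leave-one-out mixtures in second-supplier rats and record single-strain negatives as inconclusive.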